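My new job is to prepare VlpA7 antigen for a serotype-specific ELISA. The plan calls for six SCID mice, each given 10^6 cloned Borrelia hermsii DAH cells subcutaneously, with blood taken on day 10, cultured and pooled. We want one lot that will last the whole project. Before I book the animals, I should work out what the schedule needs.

It is tempting to reason that no antibody means no change of serotype. But vmp gene conversion needs no antibody, and under this plan most cultures will contain switched variants. VlpA7 will still be there, because SCID mice have no adaptive response to clear it, so simply confirming its presence tells me nothing about purity.

Where would the variants come from? They might arise in the animal, ride along in my inoculum, or emerge in the culture tube. I can't choose among those from a day-10 culture, and each suggests a different remedy, so my pilot has to look at every stage.

First I'll save some inoculum and bleed three mice on days 3 and 10. I'll type everything both directly and after culture. For blood cultures, I'll put 10 μl into 1 ml of BSK-II with 12% rabbit serum at 35°C under 1.5% CO2, then dilute 1:5 in PBS during exponential growth.

Next I'll amplify the expression locus, run uncut and HindIII-cut products beside those of the inoculum, and sequence them. I'm looking for additional bands and superimposed peaks. A mixture of known proportions goes alongside to show what I could miss.

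For unclear traces, I'll clone the amplicon. The chance of catching a variant at fraction f among n clones is 1 − (1 − f)^n. Five clones would miss a 20 percent variant a third of the time. I want a 95 percent chance of seeing a 5 percent variant, which takes about 60.

If only day 10 is mixed, I'll try harvesting around day 3, assuming that gives enough antigen. If the inoculum is mixed, I'll try recloning, and if only cultured samples are, I'll try less outgrowth. Recombinant VlpA7 is my fallback for strict specificity.

I'll book the pilot now, leave the harvest date open, and pool nothing until each culture has passed.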